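At a glance, I would have said that Latrunculin A leaves fluid uptake alone, since treated fly cells can hold as much fluorescent dextran as controls after long labelling. In fact, this actin inhibitor slows both entry and release, so treated cells catch up. A one-minute pulse exposes the entry defect.

I would also have misjudged bacteria counted inside macrophages while gentamicin kills those outside. An isolate that often leaves alive dies in the medium, and appears to have been cleared by its host cell. Plating a briefly antibiotic-free supernatant reveals the departures. Both assays count only what has stayed.

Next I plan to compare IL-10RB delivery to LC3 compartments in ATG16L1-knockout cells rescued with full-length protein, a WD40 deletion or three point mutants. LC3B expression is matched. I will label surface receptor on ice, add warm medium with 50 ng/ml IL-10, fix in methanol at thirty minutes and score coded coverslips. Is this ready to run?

I, too, would be inferring arrivals from whatever remains, and rapid departure makes arrivals seem rare. My receptor is the dextran, and the LC3 compartment is the cell that holds it. With IL-10 alone, overlap is very slight, probably because the receptor soon moves on or is degraded. All five lines would sit near background, and I might call a damaging mutation harmless. I can't collect lost overlap from the medium as one can bacteria, and a shorter pulse would give me no more to see.

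So the plan needs a bafilomycin A1 pretreatment. I might have expected that to erase anything WD40-dependent, since it blocks V-ATPase-driven LC3 lipidation, but this overlap becomes substantial under the drug and is lower without the domain. I will try 100 nM for ninety minutes, keeping it present during labelling and stimulation. I will score LC3-positive receptor vesicles as a fraction of all receptor vesicles, report the totals separately, and rank the mutants only if the full-length and deletion controls separate.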